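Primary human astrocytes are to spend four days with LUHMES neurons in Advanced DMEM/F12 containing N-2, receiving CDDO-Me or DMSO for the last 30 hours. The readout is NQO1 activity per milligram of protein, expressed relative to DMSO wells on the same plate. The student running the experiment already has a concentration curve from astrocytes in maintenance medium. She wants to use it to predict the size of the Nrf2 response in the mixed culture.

Begin with what produces the signal. Keap1 marks Nrf2 for degradation. CDDO-Me inhibits that process, so Nrf2 accumulates and NQO1 rises toward an upper limit.

Call the vehicle activity in maintenance medium V and that limit C. A fully effective dose gives an induction of F(maintenance) = C / V.

Now let another medium multiply the vehicle activity by B. If the limit stays fixed, then:

F(test) ≈ C / (B × V) = F(maintenance) / B.

Reusing the maintenance curve assumes that B equals 1. However, Advanced DMEM/F12 with N-2 can itself lift astrocytic Nrf2 to an apparent ceiling. B then approaches F(maintenance), so the student should predict roughly no induction. Same-plate normalization conceals B by setting DMSO to 1, and replication only measures the missing response more precisely.

The procedure follows from needing both terms.

1. To isolate the medium's contribution, grow astrocytes alone at co-culture density for four days in maintenance medium, the neuronal medium or Neurobasal with B-27.
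2. To obtain F, include 10 nM CDDO-Me or DMSO for the final 30 hours and divide treated activity by vehicle activity. Check linearity so that an assay limit is not mistaken for C.
3. To obtain B, divide each medium's vehicle activity by V. A large B alongside F near 1 points to saturation.
4. To attribute B to Nrf2, show that Nrf2 siRNA abolishes the rise while a non-targeting control leaves it intact.
5. To lower B, change the base first. The elevation persists without neurons, GDNF or dibutyryl-cAMP.
6. Select a medium with B near 1 and intact F, verify differentiation and induction in co-culture, and calculate replication from the effect and variance there.

The fixed ceiling is an approximation resting on limited data. Neurobasal/B-27 has the best support, but only for astrocytes alone with 20 mM added KCl, which makes the last step necessary.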